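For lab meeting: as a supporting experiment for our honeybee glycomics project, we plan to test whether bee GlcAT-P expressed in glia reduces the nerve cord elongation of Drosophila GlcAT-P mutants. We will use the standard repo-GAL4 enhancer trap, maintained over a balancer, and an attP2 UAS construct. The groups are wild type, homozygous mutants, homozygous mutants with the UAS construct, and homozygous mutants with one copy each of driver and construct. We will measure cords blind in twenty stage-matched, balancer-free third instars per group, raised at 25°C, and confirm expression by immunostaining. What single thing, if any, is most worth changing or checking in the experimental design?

Your readout is a shorter cord, so what matters is anything besides the bee enzyme that could shorten it. Balancers can alter body shape, notably through Tubby, but you score balancer-free larvae. Stage matching and blinding handle growth and measurement bias. The attP2 insertion and any leaky expression are represented by the mutants carrying UAS alone.

Building the stocks could be awkward, since I recall GlcAT-P lying close to attP2 on 3L, which would make the necessary recombinant rare. That is worth a glance at the map if you do not have the chromosome yet, but it would show up as a delay and would not give you a false rescue.

The driver could give you one. The standard repo-GAL4 is an insertion in repo itself and, as I remember it, behaves as a recessive lethal repo allele, consistent with your keeping it balanced. Repo controls glial differentiation, and glia help determine cord shape and peripheral nerve growth. The chromosome also loads those cells with GAL4 and brings its own linked background. One copy is usually well tolerated in normal flies, but that does not establish neutrality in a mutant whose cord is already abnormal. Only your rescue group carries it, so any suppression by the driver would look exactly like activity of the bee protein. Immunostaining would be positive either way.

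The most valuable change is to add homozygous mutants carrying one copy of repo-GAL4 without the UAS construct, using the same driver chromosome as in the rescue group. Unless cords are shorter with the construct than in that control, there is a real risk of crediting the bee enzyme with an effect of the driver.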